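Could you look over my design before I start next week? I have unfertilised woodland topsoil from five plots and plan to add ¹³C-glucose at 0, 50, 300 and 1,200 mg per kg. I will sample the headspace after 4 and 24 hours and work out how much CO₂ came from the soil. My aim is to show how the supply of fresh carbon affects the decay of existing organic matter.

Add a parallel ¹⁵N pool dilution assay at every dose, including zero. Microbes living on glucose can respire less soil carbon yet mineralise several times more nitrogen, so gas alone could misjudge even the direction of the decay response.

Mix ¹⁵NH₄Cl (3 mg N per kg, 99 atom%) into matching jars, and extract with KCl immediately and at both sampling times. Measure ammonium-N, M, and its atom% excess, E. Gross production over time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare both fluxes with their controls. Matching directions support your conclusion about decay, whereas opposite directions should be reported as decoupling.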